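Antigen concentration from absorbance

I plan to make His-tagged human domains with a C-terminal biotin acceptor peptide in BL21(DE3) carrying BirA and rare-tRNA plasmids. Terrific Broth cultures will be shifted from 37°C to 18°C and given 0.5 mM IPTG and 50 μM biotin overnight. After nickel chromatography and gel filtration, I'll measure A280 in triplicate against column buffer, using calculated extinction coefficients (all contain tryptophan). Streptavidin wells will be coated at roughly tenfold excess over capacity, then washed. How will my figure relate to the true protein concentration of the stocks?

Let's write down what we are calculating: concentration is A280 divided by path length and extinction coefficient. We can go wrong if the coefficient is off or if something else contributes to the reading.

We take the coefficient first. Folding shifts aromatic absorbance slightly, but for proteins containing tryptophan, calculated values are usually good to roughly 5%, sometimes 10%. We need the sequence of the whole construct, since the usual biotin acceptor peptide contributes a tryptophan of its own. Biotin has essentially no absorbance at 280 nm, so the extent of biotinylation does not affect the molar figure.

Next we ask what else is in the tube. Broth components and imidazole from the elution can absorb, but gel filtration removes them and the column buffer supplies a matched blank. Nucleic acid, aggregates or co-purifying BirA could raise the reading. It would take roughly a tenth of the material as foreign protein, enough to see on a gel, to shift our target estimate by about 10%. Nucleic acid matters at much lower levels, but would show as an A260/A280 ratio well above about 0.6. After two purification steps, nothing described here makes either likely to be substantial.

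Finally, total protein need not equal biotinylated protein. With BirA co-expressed and 50 μM biotin overnight, we expect most molecules to be modified. Even if only half were, we would still offer the wells about fivefold their capacity, and the free biotin that might compete has been removed during purification.

So we should expect your figure to match the true stock concentration closely, within roughly 5–10%, with no large bias in either direction. An error of that size will make no practical difference to wells coated at tenfold excess.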